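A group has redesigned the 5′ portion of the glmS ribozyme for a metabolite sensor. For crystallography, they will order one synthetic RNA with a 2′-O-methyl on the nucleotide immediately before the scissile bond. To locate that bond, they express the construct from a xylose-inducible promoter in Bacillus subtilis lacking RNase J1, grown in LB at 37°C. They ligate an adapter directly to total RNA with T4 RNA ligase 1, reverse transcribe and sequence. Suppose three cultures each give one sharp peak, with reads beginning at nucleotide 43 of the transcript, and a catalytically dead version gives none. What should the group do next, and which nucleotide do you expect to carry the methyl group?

Reads beginning at nucleotide 43 would put the methyl on nucleotide 42, provided the sequenced end is the one the ribozyme made. The glmS reaction uses a 2′-hydroxyl to attack the neighbouring phosphate, leaving a cyclic phosphate upstream and a 5′-hydroxyl downstream. T4 RNA ligase 1 needs a 5′-phosphate to attach the adapter, and the protocol has no kinase step. The direct cleavage product should therefore be invisible in this library.

Something else must have produced a phosphorylated end at 43. A transcription start followed by pyrophosphate removal, or a nuclease cut unrelated to catalysis, should also appear in the dead version, so those are unlikely. A reverse transcriptase stop would lack the adapter junction. Ligation bias could exaggerate a peak but cannot make a hydroxyl ligatable.

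The dead control shows that the end depends on self-cleavage, which would also be true of anything made afterwards from the cleaved RNA. Removing RNase J1 stabilises that fragment but leaves other nucleases present. One could trim it or cut just inside it, stopping at a structured boundary and leaving a sharp, phosphorylated end. Three cultures would reproduce that faithfully. Alternatively, a cellular kinase could phosphorylate the original end, making 42 correct, but nothing here demonstrates that.

Trimming would move the apparent site downstream. A methyl placed there would leave the real attacking hydroxyl free, and their only synthetic RNA could cleave during crystallisation. Because the 5′ portion was redesigned, I would not simply borrow the natural numbering either.

The group should hold the order, cleave a purified transcript with defined ends in vitro using magnesium and glucosamine-6-phosphate, and measure the small upstream fragment by mass spectrometry, with a reaction lacking the sugar as the control. The methyl belongs on that fragment's last nucleotide. I expect it to lie upstream of 42, probably nearby, although these data cannot give its number. I am very sure the present mapping is insufficient, and only moderately sure that 42 is wrong.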